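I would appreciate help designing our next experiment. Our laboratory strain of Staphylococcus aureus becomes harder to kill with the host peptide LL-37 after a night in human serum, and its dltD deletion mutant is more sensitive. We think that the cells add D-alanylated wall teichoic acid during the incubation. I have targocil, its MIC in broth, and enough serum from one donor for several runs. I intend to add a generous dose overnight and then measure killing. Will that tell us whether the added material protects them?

Cells in serum build up wall teichoic acid (WTA) without increasing in number, so a flat viable count looks the same whether an inhibitor works or fails. Only measuring the polymer will distinguish the two. This matters for your plan because targocil, which targets export, can leave D-alanylated WTA elevated in serum despite a generous dose. Unchanged killing could then lead you to discard a correct hypothesis.

Begin with two inhibitors of TarO, the first enzyme, which can hold WTA at baseline in serum. Give one culture tarocin A1 at 64 µg/ml and another tunicamycin at 128 µg/ml for the whole 16-hour incubation. You need both because tunicamycin can also interfere with peptidoglycan. Add a targocil culture if you wish. These doses have support from only one strain background and incubation time, so treat them as provisional.

Next, include untreated serum cells and exponential broth cells, keeping to one serum batch. Check by colony counts that no treatment kills the bacteria.

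Then put most of your effort into verifying the block. Extract WTA from matched cell numbers, quantify it on an alcian blue-stained native polyacrylamide gel, and determine D-alanine enzymatically in the same material. For each measurement, divide (inhibitor − broth) by (serum − broth). Proceed when both ratios are close to zero. If either stays high, revise the dose or the inhibitor.

After that, expose every group to LL-37 in serum, including the broth cells, so that protein binding is equal. Follow peptidoglycan by dry weight or fluorescent D-amino acid uptake before crediting any change to WTA.

Finally, do not be surprised if the inhibitors and your mutant disagree. A successful block leaves the original WTA in place. Deleting dltD removes D-alanylation from the outset and can also reduce peptidoglycan accumulation, so it answers a different question.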